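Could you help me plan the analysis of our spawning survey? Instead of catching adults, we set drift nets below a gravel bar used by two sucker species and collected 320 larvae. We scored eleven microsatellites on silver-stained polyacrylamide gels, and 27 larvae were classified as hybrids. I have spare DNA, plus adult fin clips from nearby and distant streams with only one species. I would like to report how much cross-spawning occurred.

The usual approach is to divide hybrid calls by larvae scored, but that counts every classification error as a cross. Bands of equal length can evolve separately in each species, whether you read them on gels or capillaries. With so few loci, NewHybrids can misassign roughly one pure fish in ten, enough to explain all 27.

1. Start with the error rate, because that rough figure is poorly established across species. From your adult references, simulate both parental types, F1s, F2s and backcrosses, and classify them with your larval settings.
2. Multiply the proportion of simulated parentals called hybrids by 320. Unless 27 exceeds this, allowing for uncertainty, you have not shown cross-spawning.
3. Compare each larva's assignment with Structure at K = 2. Disagreement leaves it unresolved, because Structure can overlook true hybrids.
4. Repeat the runs without the adults and on portions of the catch. Distrust labels that switch.
5. Use the spare DNA to type flagged larvae and references at thousands of SNPs. Real hybrids should lie between the species on the principal component separating them.

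For now, report that cross-spawning is unconfirmed.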